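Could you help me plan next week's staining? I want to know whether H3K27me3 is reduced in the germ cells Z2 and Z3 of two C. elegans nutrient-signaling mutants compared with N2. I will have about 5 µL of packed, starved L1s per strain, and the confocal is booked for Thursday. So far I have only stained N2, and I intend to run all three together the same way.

Your fluorescence will come from antibody passing through cuticle breached by SDS-DTT and pronase, and seemingly normal strains yield at very different rates. Budget 7–30 minutes of digestion, with a separate timer for each strain. Borrowing N2's timing could fake reduced H3K27me3 or break a mutant apart.

Examine a droplet per tube microscopically every few minutes. When pieces of worm and single cells start increasing, quench that tube in L-15 with serum, then wash and fix. Rehearse before Thursday, because an occasional strain withstands all 30 minutes, making its negative staining uninterpretable.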